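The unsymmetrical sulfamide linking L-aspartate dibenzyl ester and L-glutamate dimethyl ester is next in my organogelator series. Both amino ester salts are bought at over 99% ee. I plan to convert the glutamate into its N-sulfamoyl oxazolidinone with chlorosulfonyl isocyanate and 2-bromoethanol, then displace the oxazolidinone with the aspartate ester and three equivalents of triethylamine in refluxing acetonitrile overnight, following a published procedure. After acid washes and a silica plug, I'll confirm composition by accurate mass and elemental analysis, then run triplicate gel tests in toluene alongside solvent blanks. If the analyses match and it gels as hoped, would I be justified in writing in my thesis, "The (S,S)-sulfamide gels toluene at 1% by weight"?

The sentence claims that the material has the right composition, that it gels toluene, and that it is the (S,S) isomer. Accurate mass and elemental analysis address the first, and would expose a symmetrical sulfamide or substantial leftover salt. Triplicate tests with blanks address the second. For the third, I have only the ee on the starting bottles and the assumption that both centres survive.

Neither step makes or breaks a bond at a stereocentre, but each centre carries a hydrogen next to an ester, and I am heating them overnight at about 82 °C with excess triethylamine. One equivalent is spent freeing the aspartate salt, leaving plenty of base. Aspartate esters are relatively prone to racemisation, and the glutamate probably reacts through an electron-poor N-sulfonylamine, which should make its alpha hydrogen more acidic. Deprotonation of the sulfamide NH may offer some protection, but I can't estimate it well enough to dismiss epimerisation. Following a published procedure doesn't establish retention for this pair.

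Would I notice? Inversion at either centre gives a diastereomer with identical mass and elemental composition. Acid washes won't remove it, and a silica plug is unlikely to. Gelation depends on packing, so a diastereomer could suppress a gel or be the reason one forms. A mixture could pass every planned test, in triplicate, while pure (S,S) material simply crystallises.

I therefore need a measurement that demonstrably distinguishes the diastereomers, and one clean-looking NMR spectrum could hide overlapping signals. Repeating the coupling on a small scale with D-aspartate would give a reference. Since the two singly inverted isomers are enantiomers, that one reference covers both on an achiral column. If they are scarce, the doubly inverted (R,R) should be scarcer still.

The planned evidence alone would not justify the sentence. I'll make that reference, establish HPLC separation, and analyse the batch used for gel tests. I'll write "(S,S)" once the material that gels at 1% proves to be essentially one diastereomer, purifying and retesting it if necessary.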